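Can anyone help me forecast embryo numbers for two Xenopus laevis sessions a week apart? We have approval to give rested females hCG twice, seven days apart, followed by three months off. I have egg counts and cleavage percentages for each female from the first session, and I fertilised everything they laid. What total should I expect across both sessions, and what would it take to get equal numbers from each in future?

Simply doubling your first result will probably overstate the embryos, while assuming depleted ovaries will understate the eggs. One ovulation does not noticeably limit the next, so expect twice the eggs overall but only about 1.7 times the embryos.

The difference comes from fertilisability. For each female, take her first egg count, N, and cleavage proportion, p, and forecast N × 0.65 × p embryos for the second session. Add these up, and rely only on the group total, because single clutches vary enormously and some fail.

Equalling the first session takes about 1.5 times as many inseminated eggs. As you already use them all, you would need about three re-induced females for every two that met your original target, with the same dishes per female. Keep clutches separate and score them early.

The 0.65 is cautious and rests on weaker evidence than the unchanged yield. After several cycles, replace it with your mean second-session cleavage divided by your mean first-session cleavage. Fertilising rested females' eggs with the same sperm that day will expose a merely bad day.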